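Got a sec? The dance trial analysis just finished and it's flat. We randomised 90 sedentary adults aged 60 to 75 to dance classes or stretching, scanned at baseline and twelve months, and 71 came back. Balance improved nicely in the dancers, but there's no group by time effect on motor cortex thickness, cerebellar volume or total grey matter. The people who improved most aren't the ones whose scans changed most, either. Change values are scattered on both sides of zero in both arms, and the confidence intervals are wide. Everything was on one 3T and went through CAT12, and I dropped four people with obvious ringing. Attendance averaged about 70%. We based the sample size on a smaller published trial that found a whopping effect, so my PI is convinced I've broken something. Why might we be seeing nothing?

Most likely the trial is too small to detect a realistic effect, and nothing you describe suggests you've broken anything. With about 67 people, you have 80% power for a standardised difference of roughly 0.7. Detecting a more plausible 0.3 takes about 175 per arm. Small published trials tend to overestimate effects, so your sample size was probably optimistic.

Measurement noise adds to that. A year's structural change is often under 1%, similar to rescan error, so scatter around zero and weak correlations with balance are expected. Balance can also improve through strength and motor learning without visible structural change. Your attendance is typical, though it and the active control may narrow the contrast.

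To reassure your PI, verify group labels and scan order, and confirm you used CAT12's longitudinal pipeline, rerunning if not. Then check that baseline and follow-up volumes correlate above about 0.9 and that older participants have less grey matter, adjusting for head size. If those hold, a gross processing error is unlikely.

Keep your prespecified analysis primary. As sensitivity checks, model follow-up adjusted for baseline, and fit a mixed model with all usable scans, including dropouts' baselines. Compare dropout between arms too.

Finally, show your PI the published effect against your confidence interval. If it falls outside, you have evidence against an effect that large. Otherwise, report the imaging as inconclusive alongside the balance benefit.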